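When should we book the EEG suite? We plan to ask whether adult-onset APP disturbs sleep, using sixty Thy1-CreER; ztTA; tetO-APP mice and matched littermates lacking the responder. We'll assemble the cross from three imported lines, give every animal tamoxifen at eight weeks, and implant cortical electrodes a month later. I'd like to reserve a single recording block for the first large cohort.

Tamoxifen's own effect on sleep is the obvious objection, but both groups receive it. What makes a date hard to give is that you're counting on three separately validated parts to work on first meeting. Each depends on the one before, so a single bad connection can leave you with no product at all.

Here the middle part is ztTA. If it doesn't turn Cre activity into APP expression, you'll record two sets of controls and decide that APP leaves sleep alone.

That is the outcome to expect. Despite its strong promoter and good reporter performance, ztTA gives no detectable cortical transgene in this combination, although the evidence is limited and the cause unknown. Import ROSA-LNL-tTA, which brings APP to two or three times normal. Then put a pilot in the calendar, with about four mice per group: induced and uninduced triples, nontransgenics, responder alone, and converter plus responder. Induce at eight weeks and harvest two weeks later. Expand the colony and book the suite once 6E10 shows human APP, with a positive lysate alongside, and Y188 confirms the rise in total APP.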